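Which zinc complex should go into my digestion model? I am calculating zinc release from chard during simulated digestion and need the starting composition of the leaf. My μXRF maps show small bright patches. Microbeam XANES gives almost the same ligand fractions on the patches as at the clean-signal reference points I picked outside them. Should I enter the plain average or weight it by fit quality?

Use fractions from bulk XANES of matched chard, kept frozen, since the entire leaf gets digested. Either average could mislead your model. Reference points with clean signal may still be zinc-rich, so their resemblance to the patches leaves the dilute tissue untested. That tissue could contain most of the zinc, with a different main ligand.

Fit patches and bulk against the same standards on the same energy scale. This comparison shows whether the patches are representative. If they disagree, check for preparation artifacts before entering the bulk fractions.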